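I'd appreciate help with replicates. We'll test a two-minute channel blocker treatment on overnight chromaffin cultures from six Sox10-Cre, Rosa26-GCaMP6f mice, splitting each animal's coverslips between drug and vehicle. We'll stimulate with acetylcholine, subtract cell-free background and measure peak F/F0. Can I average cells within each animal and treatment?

Yes, although averaging ratios does assume that their baselines are comparable. When a probe is scarce, a specimen's own light can dominate the denominator and shrink the response. That is probably why patchy TH-Cre labelling, even with Rosa26, leaves barely fluorescent chromaffin cells with roughly sevenfold smaller ratios and normal kinetics.

That trouble needs a poorly labelled population, and your driver doesn't produce one. Sox10-Cre labels essentially all chromaffin cells, with consistently large responses, and the glia it also targets aren't seen in short-term cultures. Use F/F0 as planned. Calculate one drug mean and one vehicle mean per mouse, and analyse them as six pairs.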